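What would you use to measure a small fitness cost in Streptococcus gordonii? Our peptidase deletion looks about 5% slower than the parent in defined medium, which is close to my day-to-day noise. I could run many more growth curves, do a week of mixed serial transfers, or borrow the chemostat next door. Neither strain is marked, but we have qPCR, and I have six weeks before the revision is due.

I'd use mixed serial transfers with a qPCR readout. Both strains share a tube, so most daily variation cancels, and the deletion is your marker. A 5% growth rate cost should shift a 1:1 mixture to roughly 1:5 over 46 generations, which qPCR can readily resolve.

1. Spend the first two weeks setting up two assays, one across the deletion junction and one inside the deleted region. Check specificity on each pure strain, then calibrate with DNA mixtures from 1:20 to 20:1.
2. Grow six independent cultures of each strain in defined medium, pair them and mix at equal OD. Save a day zero pellet so you know the true starting ratio.
3. In week three, dilute 1:100 daily for seven days, giving about 6.6 generations per transfer. Vortex well and use fresh tubes, since S. gordonii sticks to surfaces. Freeze a pellet and a glycerol stock each day.
4. Extract all samples together using mutanolysin or bead beating, and run both assays for each sample on the same plate.
5. Plot the log2 ratio of mutant to parent against generations, fitting one slope per mixture. A slope near minus 0.05 corresponds to a 5% cost. Report the mean and confidence interval across the six slopes.
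6. Repeat in week four, ideally including an independent deletion clone or a repaired strain to exclude a secondary mutation. That leaves two weeks for delays and writing.

The main catch is that the parent could feed the mutant, particularly if the peptidase is extracellular and your medium contains peptides. Include mixtures starting at 1:9 and 9:1, extending your standards to match. A smaller cost when the mutant is rare suggests cross-feeding, and I'd then fall back on separate growth curves, paired within each day.

Serial transfer also captures lag and stationary phase survival, so call the result competitive fitness. The chemostat is only worth the setup if the reviewer specifically asked about nutrient limitation.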